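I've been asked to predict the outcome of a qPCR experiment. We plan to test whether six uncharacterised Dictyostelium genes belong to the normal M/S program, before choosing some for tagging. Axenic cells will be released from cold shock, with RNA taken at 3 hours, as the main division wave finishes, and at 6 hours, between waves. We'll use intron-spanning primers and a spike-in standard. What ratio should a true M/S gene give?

Any prediction from this design assumes that RNA keeps time with what I see down the microscope, and that cells just out of an arrest behave like any others. Neither is safe. Cells commonly transcribe in advance of need, so an apparently quiet interval may hold the peak. And the cycle that follows an arrest can be beautifully synchronous without being typical.

For cold-released Dictyostelium, the direction is a matter of observation. The first cycle shows few of the normal M/S markers, probably a consequence of the shock, and at 3 hours growth genes are peaking. M/S markers tend to crest at 5–7 hours and drop steeply by 8, around the second division. If we expected enrichment at 3 hours, we would reject the real candidates and spend months tagging growth proteins.

So I expect a true M/S gene to be higher at 6 hours than at 3, though I can't say by how much. I'll write down now that the approach to the second division is our M/S sample and 3 hours is our G2 reference. Since the timing has limited support and may shift with our strain and medium, I'll request hourly samples to 10 hours, with an M/S marker from unperturbed cells and a ribosomal protein gene run alongside to locate the windows. A candidate goes forward if it peaks with that marker at about 5–7 hours, significantly exceeds its 3-hour level, and then falls.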